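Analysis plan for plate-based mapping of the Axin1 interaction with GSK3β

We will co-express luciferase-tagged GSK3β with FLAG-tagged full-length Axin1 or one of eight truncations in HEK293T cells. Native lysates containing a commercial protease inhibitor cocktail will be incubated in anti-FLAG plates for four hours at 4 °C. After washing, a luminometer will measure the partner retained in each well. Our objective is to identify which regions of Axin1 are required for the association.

A dim well could reflect either weak binding or selective degradation of a truncation during capture, because ordinary cocktails leave proteasomes largely uninhibited. All lysates, controls, and diluents will therefore also receive fresh MG-132 at 20 µg/mL.

This dose has little supporting evidence, so a pilot against DMSO alone will establish whether it is needed and sufficient. At zero and four hours, we will pool liquid and SDS-eluted material from replicate wells and blot for FLAG and the partner. Survival, defined as final divided by initial signal, must be near one. Otherwise, we will shorten capture or revise the inhibitors. Baits that mostly disappear will be reported as uninterpretable, and protection will not be taken as proof of proteasome involvement.

Because constructs may change partner abundance, we will read input luminescence for every lysate. Each score will equal bound divided by input luminescence, minus that ratio in partner-only wells. Scores will be compared at similar bait capture. If inputs diverge widely, we will supply equal amounts of separately expressed partner.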